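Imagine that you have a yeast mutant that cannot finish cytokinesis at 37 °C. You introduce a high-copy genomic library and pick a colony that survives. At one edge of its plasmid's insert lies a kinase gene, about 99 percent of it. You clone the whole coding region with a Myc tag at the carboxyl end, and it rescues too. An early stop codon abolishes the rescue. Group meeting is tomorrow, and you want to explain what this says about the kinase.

A slide saying "more kinase restores division" would credit the normal protein with something it may be entirely unable to do. Think about what those cells made. If the missing one percent includes the stop codon, the library kinase ends in whatever the vector encodes. Your second kinase ends in Myc. You have changed the same end twice. And the early stop? It tells you that protein is needed, but it cannot tell you which form works.

So read the sequence at both joins, and translate into the vector until you reach a stop. Treat that product as a mutant. Then do the experiment that matters most: put the intact, untagged gene, with its own promoter and 3′ UTR, into the same vector. Plate it beside both rescuing plasmids and the empty control.

If it works equally well, you have support for dosage suppression. If it fails, reconstruct the library variant and test it alongside an unrelated tail, keeping the flanking DNA constant. We have too little evidence to say how often this happens, so let your own plate decide.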